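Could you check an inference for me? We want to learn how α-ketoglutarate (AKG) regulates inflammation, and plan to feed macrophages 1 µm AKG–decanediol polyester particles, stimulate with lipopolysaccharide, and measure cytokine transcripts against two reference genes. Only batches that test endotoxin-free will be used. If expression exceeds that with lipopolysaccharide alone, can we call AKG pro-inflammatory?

Most referees would ask about contaminated particles, which your endotoxin testing answers. However, you would be crediting one compound for a treatment that supplies two. Anything that falls apart in cells exposes them to all its fragments, and the response may belong to any of them. Your macrophages get a diol for every AKG, so you could blame the metabolite for its packaging.

In fact, 1,10-decanediol particles increase cytokine expression in stimulated macrophages, while 1,8-octanediol particles hardly alter it, although both carry AKG. In pre-osteoblasts the same swap turns suppressed differentiation into enhanced differentiation. Decanediol's toxicity is probably part of the reason.

So that result wouldn't support your claim. Build the probe from the diol that cells tolerate better, heating AKG and octanediol 1:1 at 120 °C under vacuum for 36 hours. Then run both polyesters, each free diol and size-matched PLGA particles, all with and without lipopolysaccharide.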